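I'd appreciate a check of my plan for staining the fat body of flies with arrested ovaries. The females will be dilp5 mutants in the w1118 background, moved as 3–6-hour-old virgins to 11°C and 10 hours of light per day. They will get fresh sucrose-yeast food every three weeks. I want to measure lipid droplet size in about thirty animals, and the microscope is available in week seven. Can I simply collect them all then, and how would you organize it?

Keep your week-seven collection, because it lies within the span over which your genotype stays largely arrested. The date would be a problem in Canton S, where deep arrest comes at about three weeks and around half the females have yolk again by six to nine. It would also be a problem in plain w1118, where yolk grows more common throughout the cold period. Your flies lack dilp5, and those mutants stay more arrested than either strain through nine to twelve weeks. You have no narrow window to hit, so a convenient date will do.

1. Collect one eclosion cohort and divide it randomly among at least four vials of about ten females. Set up a couple of extra vials to cover deaths and damaged dissections.
2. Move them into the cold at 3–6 hours old, counting back seven weeks from your booking.
3. Change the food at weeks three and six, using chilled vials so that the flies stay cold.
4. At week seven, dissect the ovaries and fat body from each female, and give both the same code.
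5. Stage the ovaries without seeing the droplet images. Call a female yolk-positive if any oocyte has reached stage 8, and note the most advanced stage. An arrested population can still include some females with yolk.
6. Check your scoring against newly eclosed females and ordinary females kept for a week at 25°C with 12-hour days. Expect yolk in none of the former and all of the latter, though this won't settle borderline oocytes.
7. Fix, stain and image the fat bodies with identical settings, drawing your thirty yolk-free animals from across the vials.
8. Summarize droplet size by fly and by vial, and state the time in the cold and the fraction with yolk.

Go ahead with the single collection and confirm the microscope booking.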